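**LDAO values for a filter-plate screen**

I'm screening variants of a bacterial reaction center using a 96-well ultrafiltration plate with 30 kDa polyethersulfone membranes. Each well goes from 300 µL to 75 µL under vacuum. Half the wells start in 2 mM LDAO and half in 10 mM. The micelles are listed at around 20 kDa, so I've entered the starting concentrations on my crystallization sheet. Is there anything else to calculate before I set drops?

**Best answer**

Yes, measure LDAO retention separately for each buffer. A micelle lighter than the cutoff can still accumulate, because retention depends on the device and starting concentration. In 30 kDa polyethersulfone spin units, very dilute LDAO passes freely, whereas most of it stays at 10 mM. Your richer wells could therefore hold around three times what you entered. That guidance is thinly replicated, and your plate needs its own factors.

Fill several wells with each protein-free buffer and filter them exactly as you did the samples. Assay feed, retentate and filtrate, pooling matching wells if necessary, and confirm that the amounts balance. For each buffer, calculate:

cf = (final − initial) / [(n − 1) × initial].

Here n is the fold concentration, nominally four. Estimate each sample's free LDAO as initial × [1 + cf × (n − 1)], using its actual n.

For totals, multiply by the recovered volume and add bound detergent, usually below two grams per gram of protein. Check a few real samples too, since protein and fouling may raise retention.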